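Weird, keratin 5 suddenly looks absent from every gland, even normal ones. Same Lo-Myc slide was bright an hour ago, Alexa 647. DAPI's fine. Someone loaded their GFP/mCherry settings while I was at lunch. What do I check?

Check the far-red light path first, because the GFP/mCherry settings have most likely left you without proper excitation or detection for Alexa 647. DAPI often survives such a switch because most configurations include it. The quickest fix is to open your image from an hour ago and use Reuse or Apply Settings, then look at a normal gland, where basal cells should be bright.

If you have to do it by hand, make sure the 633 or 640 nm laser is on and at your earlier power, since it may have been shut off or put on standby. Check that the dichroic matches that line, detection covers roughly 650 to 720 nm, and the detector is active at your earlier gain. On a widefield, select the Cy5 cube and red LED and restore the exposure. Go by the wavelengths, as a channel can keep its name while using mCherry optics. Reset the display range too, and judge on screen, because Alexa 647 is barely visible through the eyepieces.

If it's still dark, put on another slide known to have good far-red signal, or multicolor beads. If that is also blank, the problem is the instrument, so restart the software and laser according to the facility's procedure, then ask the core to check the line.

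If the control is bright, return to your slide, find an area you haven't imaged and refocus. Bleaching would mainly affect the fields you already exposed, so it's a poor fit for losing every gland. I wouldn't restain unless fresh areas stay dark under settings that work on the control.

Once the signal is back, save the configuration under your own name, and confirm that power, gain and pinhole match the earlier metadata so the two sets of images remain comparable.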